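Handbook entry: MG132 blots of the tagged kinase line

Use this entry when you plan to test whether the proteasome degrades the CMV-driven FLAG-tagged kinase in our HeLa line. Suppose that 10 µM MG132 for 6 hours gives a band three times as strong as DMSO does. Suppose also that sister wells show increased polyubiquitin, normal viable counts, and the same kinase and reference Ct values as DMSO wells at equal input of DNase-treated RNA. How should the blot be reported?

1. Note the kinase RT-qPCR result. MG132 blots become misleading when the drug reduces the transgene's message, as 50 µM for 24 hours does to CMV-driven serum amyloid A in chicken LMH cells, where the protein falls too. Your sister wells show steady kinase mRNA at the very dose and time blotted, so that concern does not apply.

2. Record the polyubiquitin signal and viable counts. They show that the inhibitor acted and that the cells stayed healthy, which completes the requirements for the ordinary interpretation.

3. Quantify unsaturated FLAG bands and divide each by its lane's total-protein signal. This corrects for uneven loading.

4. Divide each treated value by its matched DMSO value, and summarise across independent cultures. This expresses accumulation against the proper baseline and shows its variability.

5. Keep the present treatment, since nothing here calls for a lower dose or a chase. Put the mRNA data beside the blot, and report the threefold accumulation as evidence that the kinase undergoes proteasome-dependent degradation.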